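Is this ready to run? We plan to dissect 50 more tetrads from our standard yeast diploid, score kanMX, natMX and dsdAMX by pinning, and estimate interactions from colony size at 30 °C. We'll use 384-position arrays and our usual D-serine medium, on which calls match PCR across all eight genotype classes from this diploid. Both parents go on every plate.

Yes. You are inferring genotype from growth, and an inference like that can fail in particular progeny while the controls look perfect. It becomes a hazard when nobody has compared it with a direct test in the strains concerned.

That is the usual difficulty with dsdAMX. For unknown reasons, its plate calls can be wrong much more often than antibiotic calls, which distorts interaction estimates. Neither parental controls nor a 1:1 ratio can rule that out, so the locus needs molecular confirmation.

You already have that confirmation, since your calls agree with PCR in every genotype class, from the same diploid and on the same medium. Under those conditions plate scoring alone is reasonable. Dissect the tetrads, pin onto the three selective media, and analyze the calls as planned.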